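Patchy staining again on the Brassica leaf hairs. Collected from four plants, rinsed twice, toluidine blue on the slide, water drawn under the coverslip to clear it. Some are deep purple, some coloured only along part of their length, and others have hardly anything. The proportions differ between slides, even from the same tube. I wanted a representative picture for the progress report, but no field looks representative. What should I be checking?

My best bet is uneven access to the dye, made worse by staining on the slide. Differences between slides from one tube point to handling, while partly coloured hairs suggest that the cuticle is keeping dye out. I would check these in order:

1. Staining and rinsing may be uneven. Water drawn under a coverslip runs in channels, so some hairs are washed much harder than others. Stain in a tube instead, using about 0.5 mL of 0.05% toluidine blue for ten minutes with gentle mixing. Give two equal, brief water rinses, collecting the hairs by a short spin or on fine mesh, and photograph promptly.
2. Dye may be entering only through damage. Colour that spreads from the broken base or a crack is the giveaway. Gently released, unfixed Arabidopsis trichomes can need about an hour to colour. Brassica may differ, so check by leaving some hairs in the dye for 30, 60 and 120 minutes. You can also try ten minutes in 0.05% Tween 20 to improve wetting. If neither helps, extract the waxes with 70% and then absolute ethanol for about 30 minutes each, and return to water before staining.
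3. Hairs may be clumped or full of air. Look for pale clump centres and dark-edged bubbles inside the hairs. Use fewer hairs and apply a brief vacuum in the wetting solution.
4. The hairs may really differ with age or between plants. If patchiness persists, collect from leaves of matched age and keep the four plants separate.

The quickest test is to split one tube three ways: your current method, tube staining, and ethanol treatment followed by tube staining. Make two slides of each, mixing just before pipetting with a cut tip because hairs settle quickly. If tube staining makes the duplicates agree, handling was the problem. If only the ethanol-treated hairs colour along their length, it was penetration.

For the report, use a low-magnification overview with close-ups of the three patterns, and give their proportions from about 100 hairs per slide in fields chosen beforehand. That represents the sample honestly even if it stays variable.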